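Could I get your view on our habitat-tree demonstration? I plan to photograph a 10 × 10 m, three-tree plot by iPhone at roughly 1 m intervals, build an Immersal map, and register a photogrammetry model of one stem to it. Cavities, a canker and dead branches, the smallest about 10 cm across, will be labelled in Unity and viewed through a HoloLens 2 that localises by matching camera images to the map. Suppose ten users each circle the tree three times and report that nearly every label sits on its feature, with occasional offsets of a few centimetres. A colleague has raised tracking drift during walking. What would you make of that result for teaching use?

I'd take that as good evidence that the demonstration is accurate enough for teaching on this plot, and I'd go ahead with it.

Drift is a reasonable thing to ask about, since a headset estimates its own movement and small errors accumulate as you walk. To matter here, though, it would have to carry a label far enough that a student looked at the wrong feature or at bare bark. How likely is that? The HoloLens continually corrects its position against the surroundings it sees, and each successful match to your Immersal map ties it back to the same fixed reference as the stem model. In a 10 × 10 m plot, the wearer is always close to mapped trunks and keeps returning to familiar views, so error has little chance to build.

Then I think about what your users actually did. Ten people making three circuits each gives thirty laps of exactly the movement that would expose drift. If it were accumulating enough to matter, they would have seen labels sliding off by the second or third lap. Instead, nearly all stayed on their features, and that observation already includes any error from the map, the model registration and the tracking together.

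What about the occasional offsets? Your smallest feature is about 10 cm across, so a centred label can move roughly 5 cm before it reaches the edge. A shift of a few centimetres leaves it on or right beside the target, and matters even less for a large canker or dead branch. A student would still know what was being pointed out.

You can report that labels stayed aligned with features of about 10 cm and larger during repeated walking, with occasional user-estimated offsets of a few centimetres. That is what you need to show a class how to recognise these habitats.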